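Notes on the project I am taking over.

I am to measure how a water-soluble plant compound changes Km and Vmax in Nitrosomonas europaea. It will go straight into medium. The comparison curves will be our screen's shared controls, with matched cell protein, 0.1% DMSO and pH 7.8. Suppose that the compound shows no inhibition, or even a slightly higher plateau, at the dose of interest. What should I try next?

I would be tempted to raise the dose, but nothing in this design shows what cells do when left alone. If a comparator suppresses the same process as the treatment, the gap closes, and if it suppresses it more, the sign flips. I remember that a kinase inhibitor's "inactive" partner compound kills more cells than the inhibitor in certain leukaemia lines, for no known reason. My equivalent is the DMSO, which only the controls receive. I could discard a real, modest inhibitor, or even call it a stimulant.

At 0.1%, DMSO can depress both Km and Vmax by about 10% to a third. Normal growth would not exclude this, nor would an unchanged Vmax/Km. The cause is unexplained and not every lab finds the same thing, so I must test our cells. I will divide each of four washed cultures among plain medium, DMSO and compound, and take all curves to saturation together. If the solvent is responsible, its plateau should fall below that in plain medium. Either way, I will calculate the compound's effect on each parameter from the solvent-free curves.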